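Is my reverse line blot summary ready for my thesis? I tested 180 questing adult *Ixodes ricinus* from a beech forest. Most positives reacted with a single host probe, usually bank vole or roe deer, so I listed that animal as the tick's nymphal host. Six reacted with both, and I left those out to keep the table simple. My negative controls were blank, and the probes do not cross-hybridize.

Not yet. Larval host DNA can persist through two molts and may be detected about as often as nymphal host DNA. Because assays often miss meals, a vole-only adult could have fed on a vole as a larva and on something undetected as a nymph.

Relabel every detection "larval or nymphal meal, stage unresolved." Restore the six mixed ticks, which may each record two real meals. Identifying nymphal hosts needs independent evidence, such as nymphs collected from animals.

Results vary between laboratories, so check your blot using adults reared on different blood at each stage.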